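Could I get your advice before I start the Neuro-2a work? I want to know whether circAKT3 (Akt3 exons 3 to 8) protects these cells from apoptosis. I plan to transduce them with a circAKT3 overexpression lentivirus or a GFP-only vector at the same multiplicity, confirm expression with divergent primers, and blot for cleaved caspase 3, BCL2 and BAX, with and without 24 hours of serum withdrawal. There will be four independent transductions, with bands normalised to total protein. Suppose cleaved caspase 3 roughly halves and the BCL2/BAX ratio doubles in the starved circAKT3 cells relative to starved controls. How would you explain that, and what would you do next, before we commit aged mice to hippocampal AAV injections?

Cleaved caspase 3 reports executioner activation in the cells harvested, while BCL2/BAX reflects their readiness for mitochondrial apoptosis. Dying Neuro-2a cells detach, so discarding the medium loses signal. To mimic protection, however, circAKT3 cultures would have to shed substantially more of their dying cells, which is unlikely and is covered by pooling floating and attached cells.

Extra AKT3 kinase could produce the same blots. But exons 3 to 8 cannot encode the complete kinase, so the vector would have to raise endogenous AKT3 indirectly, and enough to matter alongside the other AKT isoforms. There is no particular reason to expect that, and an increase caused by the circle would be a mechanism of protection.

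If no circle formed, divergent primers could still amplify a junction from concatenated or trans-spliced linear RNA. Such by-products occur, but they would also have to be protective themselves to explain the result. An RNase R-resistant species of the expected size on a northern blot would establish that the circle is present.

The likeliest explanation is that circAKT3 overexpression reduces starvation-induced apoptosis, consistent with an effect on the mitochondrial pathway. Next, confirm circularity and actual survival by viable counts and annexin V, then check that protection disappears with a back-splicing-defective construct. Blotting AKT3 and phospho-AKT will help locate the mechanism. If protection holds in primary hippocampal neurons, a small AAV expression pilot is justified before the aged cohort.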